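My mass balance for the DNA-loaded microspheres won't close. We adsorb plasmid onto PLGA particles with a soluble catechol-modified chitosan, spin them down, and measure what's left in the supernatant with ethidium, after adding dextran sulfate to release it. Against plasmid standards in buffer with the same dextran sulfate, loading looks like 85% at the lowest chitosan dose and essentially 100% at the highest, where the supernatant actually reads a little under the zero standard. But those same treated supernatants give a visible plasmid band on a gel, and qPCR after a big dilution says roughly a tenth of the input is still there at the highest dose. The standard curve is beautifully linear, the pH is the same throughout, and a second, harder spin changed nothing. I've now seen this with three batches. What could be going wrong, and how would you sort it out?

My best bet is that leftover catechol chitosan is suppressing the ethidium signal, making loading look too high. Catechols readily oxidise to brown products that can absorb the excitation and emission light or quench fluorescence. Your standards contain none of this, so their linearity doesn't test for it. The reading below zero is the clue, since simply removing DNA should only bring you down to the blank. If the polymer dims the dye's own background, your zero standard subtracts too much, and a supernatant that reads as empty can still hold plasmid.

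Incomplete release is the other candidate, because the highest chitosan dose may outstrip the dextran sulfate, and oxidised polymer can crosslink and trap DNA. However, a normally migrating gel band shows that at least some plasmid is free and going undetected.

To separate these, make DNA-free supernatants at each chitosan dose, with the same particles, timing and dextran sulfate. Read them with ethidium, since a signal below your zero standard confirms suppression. Scan their absorbance across your excitation and emission wavelengths, then add a known amount of plasmid after the dextran sulfate and compare its signal with the same spike in buffer, each minus its own blank. Poor recovery with appreciable absorbance points to an inner filter effect, although quenching can occur without much colour. Also try three and ten times more dextran sulfate on the real supernatants, with matching blanks. If the signal rises and the gel band strengthens, release was limiting too.

For interference, make your standards in the matching DNA-free supernatant, or use standard additions with that supernatant as the blank. If suppression is severe, dilute 100-fold or more and use PicoGreen, which has sensitivity to spare, checking spike recovery again. For incomplete release, use the dextran sulfate level at which recovery plateaus. Fresh polymer solution and less time at neutral or alkaline pH will limit oxidation.

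Your fallback is qPCR, checked at two dilutions with a spike because dextran sulfate and chitosan can both inhibit it. For now, treat loading at the highest dose as roughly 90% at best, and remeasure the lower doses too, since the 85% may also be inflated.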